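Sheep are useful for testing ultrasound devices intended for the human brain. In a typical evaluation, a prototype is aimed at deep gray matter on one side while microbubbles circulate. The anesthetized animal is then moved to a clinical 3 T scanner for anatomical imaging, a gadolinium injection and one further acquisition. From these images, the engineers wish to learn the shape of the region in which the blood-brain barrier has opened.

At the time of imaging, gadolinium occupies both leaky tissue and the bloodstream, and the acquisition must help tell them apart. A suitable choice is T1-weighted 3D variable-flip-angle turbo spin echo, also known as T1-SPACE. Blood that moves during its long echo train loses signal, whereas enhancing tissue remains conspicuous.

The familiar MPRAGE can bury a patchy opening in normal tissue contrast. Substituting FLASH is only a partial remedy, because its bright vessels can add false branches to the outline.

Begin with a TR of 700 ms, a TE near 6.4 ms and the manufacturer's T1 echo train, sizing the field of view to the head. Give 0.1 mmol/kg of contrast and hold the timing constant between animals. After registration to the pre-contrast anatomy, trace enhancement throughout the beam path. Large vessels should be dark, although slow veins and choroid plexus still need excluding.

These settings come from limited macaque experience, and laboratories disagree about the benefit. Test them in sheep by adding gradient echo to early sessions, in alternating order, and comparing (target mean − mirrored mean) / noise standard deviation.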